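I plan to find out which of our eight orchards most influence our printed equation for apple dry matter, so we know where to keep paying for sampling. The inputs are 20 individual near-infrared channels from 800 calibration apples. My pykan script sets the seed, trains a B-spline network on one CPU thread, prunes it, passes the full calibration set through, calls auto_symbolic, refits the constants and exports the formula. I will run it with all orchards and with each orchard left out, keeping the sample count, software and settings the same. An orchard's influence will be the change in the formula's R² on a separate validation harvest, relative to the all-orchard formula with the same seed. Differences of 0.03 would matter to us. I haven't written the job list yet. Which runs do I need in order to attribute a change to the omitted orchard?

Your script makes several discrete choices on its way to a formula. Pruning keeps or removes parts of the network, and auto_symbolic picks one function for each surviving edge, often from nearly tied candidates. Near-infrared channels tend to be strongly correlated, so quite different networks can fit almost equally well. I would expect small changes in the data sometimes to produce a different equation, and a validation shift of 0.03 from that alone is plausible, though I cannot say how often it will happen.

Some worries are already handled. The constant count removes the penalty for having fewer apples, and drawing them afresh for each seed will cover the luck of the sample. But would the same apples and seed give the same formula twice? Not reliably, though that is something found experimentally rather than deduced. Even on one thread, the network's score can repeat almost exactly while the converted equation's R² moves by far more than 0.03. Why is uncertain, and there is too little evidence to predict how often yours will do it.

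So run the reference and eight omissions at ten seeds, and submit each job six times unchanged. Keep the repeats at every seed, since one can be steady while another is erratic. For each saved formula, record how closely it follows its own network on the validation harvest, so that a bad conversion is counted as such.

Then compare each omission's median R² with the reference median at the same seed. Attribute a change to the orchard only if it holds across seeds and exceeds what the scatter among unchanged jobs could explain.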